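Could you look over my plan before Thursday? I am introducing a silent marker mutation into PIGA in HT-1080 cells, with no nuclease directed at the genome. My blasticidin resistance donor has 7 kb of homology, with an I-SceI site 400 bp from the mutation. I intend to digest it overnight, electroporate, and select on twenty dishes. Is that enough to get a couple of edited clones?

Probably not, and extra dishes alone may not rescue it. Skip the overnight digest. Circular donor opened inside these cells can give around three times as many resistant colonies per viable cell, with much better prospects of targeting. Combine 10 micrograms of donor with about 13 micrograms of plasmid encoding nuclear-localized I-SceI in 0.8 mL.

I would also postpone Thursday and shift the site to about 1.2 kb from your mutation, still flanked by homology. Your present spacing is likely to lose the mutation in most targeted clones.

As a rough budget, 100,000 viable cells give 100 colonies, about one colony per thousand is targeted, and two thirds of those keep the edit. Two clones then take thirty dishes on average, so allow extra.

These estimates may not transfer to PIGA. Try both preparations and a circular control without nuclease at matched total DNA, correcting counts for plating efficiency. Accept clones only with both junctions, no unmodified locus product and the right sequence. Then counterselect to remove the backbone and resequence.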